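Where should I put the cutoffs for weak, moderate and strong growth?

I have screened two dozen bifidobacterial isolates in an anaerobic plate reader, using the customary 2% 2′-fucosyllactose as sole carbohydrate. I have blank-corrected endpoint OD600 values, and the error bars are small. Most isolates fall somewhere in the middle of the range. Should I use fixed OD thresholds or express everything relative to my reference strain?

Either choice could misgrade them until you know how yield depends on concentration. Using 2% assumes that surplus sugar leaves biomass at its maximum. On 2′FL, biomass can instead peak and decline, leaving the 2% reading nearly half below the strain's best. Dividing by a reference will not fix this, since strains may peak in different places.

1. Grow a known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% (w/v). This range matters most, because too little sugar also lowers yield. Keep the inoculum and medium strength fixed, and add no-sugar and lactose wells.
2. Collect whole curves from biological triplicates for roughly 72 hours. Middle concentrations can produce two growth phases.
3. Graph blank-corrected final OD against concentration. Rescreen near the peak and at one other concentration. A sensible first guess is 0.6–0.8%.
4. Give any isolate the full series before labeling it weak or moderate, and reproduce its peak in a separate run.
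5. Work out its shortfall as 1 − (OD at the screening concentration / peak OD).
6. Apply your cutoffs, listing each OD with its concentration, the peak, and any change in category. For isolates tested at just one level, write "reached OD600 X on Y% substrate, which may underestimate its maximum yield."

Resist attributing middling values to acidification. A simple acid or nutrient limit would make yield level off as sugar increases. If yours drops, check starting and final pH and residual sugar, titrate lactose alongside, and test 2′FL from a second source.

The evidence for this behavior covers very few conditions, and pH, osmotic effects and impurities all remain possible causes. Your own series is the check, so do not borrow an optimum or multiply your existing values by a correction factor.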